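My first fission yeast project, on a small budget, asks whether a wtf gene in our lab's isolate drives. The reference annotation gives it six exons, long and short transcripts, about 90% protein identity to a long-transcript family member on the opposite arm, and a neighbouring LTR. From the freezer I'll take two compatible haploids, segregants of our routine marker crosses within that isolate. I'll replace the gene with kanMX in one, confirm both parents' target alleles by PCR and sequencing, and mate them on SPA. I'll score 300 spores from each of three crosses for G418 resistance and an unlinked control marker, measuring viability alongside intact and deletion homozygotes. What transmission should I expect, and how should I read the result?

If my gene is an active driver, its short transcript should make a poison that reaches all four spores, while the long one makes an antidote that mainly protects the spores inheriting it. The kanMX spores would die, so G418 resistance would fall well below 50%, with viability dropping towards half that of the homozygotes.

A sick deletion could mimic this, but should also show in the deletion homozygote. General scoring or segregation trouble should disturb the unlinked marker. Rearrangements and competing drivers are unlikely between parents from one isolate, and sequencing will catch a target altered by recombination or gene conversion. With 900 spores, sampling error is only about three percentage points either way, so I shouldn't miss strong drive by chance.

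The shared background creates a different risk, though. A spore that loses my gene still inherits the relative on the opposite arm, because both parents presumably carry it. With a long transcript and about 90% identity, that relative could supply an antidote that binds my poison and sends it to the vacuole. Every spore would then be protected, giving 50% transmission and normal viability from a fully functional driver, and none of my controls would expose it. I can't tell how likely that is from overall identity, since small differences can determine specificity, and my isolate may differ from the reference.

I'll run the crosses as planned, treating about 50% as a quite plausible outcome. A reproducible shortage of resistant spores, with matching death only in the heterozygote, will mean drive. Equal transmission will mean only that there is no detectable drive in this background. In that case, I'll confirm the relative in my isolate, delete it from both parents with a second marker, and repeat the crosses and homozygote controls. Drive appearing then would identify a suppressed driver.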